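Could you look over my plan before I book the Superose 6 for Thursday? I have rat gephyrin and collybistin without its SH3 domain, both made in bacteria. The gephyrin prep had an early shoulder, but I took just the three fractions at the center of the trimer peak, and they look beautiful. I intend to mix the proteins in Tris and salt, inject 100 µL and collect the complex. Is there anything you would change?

That early shoulder may be your most useful gephyrin. Higher oligomers, around 1.2 MDa, assemble with collybistin unaided, whereas trimers in plain buffer give no complex that survives the column, even with SH3 removed. Pool the shoulder separately. Mix each pool with collybistin, with and without Folch I brain lipids dissolved in 1% dodecyl maltoside, using about 17 µM of each protein and lipid. Leave them on ice for 30 minutes, spin and inject, running lipid samples in 0.01% detergent. Look for both proteins in the void. Lipid should rescue your trimers, but shoulder plus lipid should yield most.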